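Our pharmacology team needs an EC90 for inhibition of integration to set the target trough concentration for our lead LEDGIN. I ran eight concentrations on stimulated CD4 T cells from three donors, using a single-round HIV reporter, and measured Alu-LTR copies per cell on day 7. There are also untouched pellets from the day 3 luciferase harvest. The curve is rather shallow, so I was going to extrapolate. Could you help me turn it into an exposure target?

Do not extrapolate that curve, because it could set your target far too high. Untreated cultures appear to lose expressing cells through outgrowth, while LEDGIN-silenced proviruses remain, so even Alu-LTR understates inhibition by day 7. Assay the day 3 pellets by Alu-LTR, normalize to a single-copy gene and then to vehicle, and fit the EC90 there. Next, divide day 7 by day 3 copies at each concentration. A ratio that rises with concentration means the late curve also reflects persistence. Check every donor, since evidence for this effect is still limited.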